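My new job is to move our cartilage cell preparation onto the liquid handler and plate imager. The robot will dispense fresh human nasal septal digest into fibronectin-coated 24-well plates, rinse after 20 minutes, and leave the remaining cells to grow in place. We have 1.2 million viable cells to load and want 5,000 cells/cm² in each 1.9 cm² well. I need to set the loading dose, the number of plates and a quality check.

The usual setup would assume 10% attachment, as for joint cartilage, and load 95,000 cells per well. But about half of septal cells can bind, progenitors or otherwise, so my wells would start roughly five times too crowded. Imaging CD49e first wouldn't help, since that stain doesn't predict attachment.

I'll start from 0.55 times the input, or 660,000 attached cells, and allow for 35–70%. At our density, the central estimate needs 132 cm² and the top of the range needs 168 cm². That is about 70–89 wells, so I'll coat four plates and keep more for controls. Each well should retain 9,500 cells, making the starting dose 9,500 ÷ 0.55, or about 17,000.

The robot must send the supernatant and rinses to a sterile reservoir. Subtracting that count from the input gives me a yield, although cells stranded in tips will make it too high. The imager's direct count will be my cross-check. Other labs get mixed results, and automated rinsing may change attachment, so I'll reset the dose after the first runs.

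The reservoir also supplies my unattached control, and I'll hold back some unsorted digest. All three populations need the same density and passage.

A CD44/CD90 threshold would be an easy quality check, but all three would probably pass after culture. I'll record those markers on fresh and expanded cells, and base the decision on glycosaminoglycan and matrix staining in three-dimensional cultures. I'll add collagens I and II and bone, fat and cartilage induction, because neither collagen expression nor the unattached cells' multipotency is settled.

On the slim evidence available, attached cells offer no gain in growth or matrix over unsorted cells. If several donors confirm that here, I'll propose plating the digest directly, and reserve low-density cloning with long-term growth testing for projects that need progenitors.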